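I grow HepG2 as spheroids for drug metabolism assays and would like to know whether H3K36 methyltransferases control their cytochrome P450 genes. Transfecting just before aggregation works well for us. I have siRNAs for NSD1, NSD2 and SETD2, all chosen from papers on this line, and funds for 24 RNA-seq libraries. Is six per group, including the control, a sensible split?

Equal groups are customary, but they assume every enzyme is present. NSD1 mRNA in HepG2 reaches only about 1% of TBP or less, so that group would probably yield just off-target effects and noise, despite the papers.

Before dividing the libraries, measure all three targets in your own spheroids by RT-qPCR and western blot, alongside an expressing line. Compare raw Cts with a control without reverse transcriptase. Retain NSD1 if knockdown removes a correctly sized band. Reassign any undetectable target's libraries to independent siRNAs against the others.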